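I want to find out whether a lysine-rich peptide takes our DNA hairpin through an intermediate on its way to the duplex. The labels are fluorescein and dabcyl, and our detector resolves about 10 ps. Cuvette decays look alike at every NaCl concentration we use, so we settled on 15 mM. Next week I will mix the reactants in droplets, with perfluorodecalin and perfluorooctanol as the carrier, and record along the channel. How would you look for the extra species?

The usual approach is to keep the cuvette buffer and assign leftover signal to an intermediate, but at 15 mM NaCl the droplets themselves may supply that signal. In your carrier, hairpin decays can depend on salt despite showing no such dependence in bulk. Adding salt removes the distortion, although charge-screening arguments might suggest the opposite.

Fill every aqueous syringe using 25 mM Tris (pH 7.5), 150 mM NaCl and 0.2 mM MgCl2. Predilute the peptide and DNA, and make sure binding survives the change.

Next, establish that hairpin and duplex, each with and without peptide, give their cuvette decays throughout the channel. Go higher in salt if needed, since this recipe is known to suit just one system.

Fit the reaction with those two fixed, amplitude-normalised references. Only if structured residuals appear and then fade should you use F = (1−α−β)F_start + β exp(−t/τ) + αF_product, convolved with the instrument response and sharing τ across positions. Here β is the intermediate fraction and α the product fraction. Compare with longer stopped-flow traces, because bright intermediates can resemble product.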